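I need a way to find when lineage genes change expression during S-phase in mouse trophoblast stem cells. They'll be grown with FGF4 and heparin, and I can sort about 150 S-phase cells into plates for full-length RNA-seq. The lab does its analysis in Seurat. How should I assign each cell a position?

Any off-the-shelf answer would infer a physical state from correlates found in other cells. Correlates can weaken in a new setting, and a rule with a default answer hides that weakness by supplying the default.

Seurat supplies G1. Among S-phase mouse embryonic stem cells in 2i/LIF it does so for most, against a naive expectation of one in four, while its rare S and G2/M calls pick out early and late S. Its human tumor markers are probably mismatched. I can only suspect the same in trophoblast cells, but it would scramble my timing.

Even embryonic stem cell markers may not transfer, so I'll sequence DNA and RNA from each cell, with G1 controls. Comparing default labels with the percentage replicated should settle the suspicion. I'll derive markers against that percentage in cells 10–90% replicated, then check that their diffusion map follows it.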